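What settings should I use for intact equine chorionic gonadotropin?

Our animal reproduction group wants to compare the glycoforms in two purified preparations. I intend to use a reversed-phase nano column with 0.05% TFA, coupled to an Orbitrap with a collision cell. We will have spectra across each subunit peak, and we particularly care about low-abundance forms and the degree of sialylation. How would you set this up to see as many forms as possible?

Most people would turn up in-source collision-induced dissociation (CID), since TFA forms adducts that split the signal and crowd the spectrum. That works for some glycoproteins, but with recombinant human chorionic gonadotropin (hCG) it can leave the adduct ratio unchanged even at 100 V. The failure is known from one setup, and its cause is unknown.

Start instead with All Ion Fragmentation (AIF) in the collision cell, at minimum energy. For hCG on an Exactive Plus, 10 eV cuts the adduct-to-parent ratio of abundant alpha forms about tenfold and raises parent signal about sixfold. Those gains aren't established for the horse hormone, so check them.

1. Inject one preparation with no dissociation, with in-source CID and with minimum-energy AIF. Keep the column and source fixed.

2. Pick strong, medium and weak glycoforms. Find their adducts n × 113.993/z above the parent, where n is one to three and z is the charge.

3. Compare parent intensity and the adduct-to-parent ratio across the runs.

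4. Look for a shift towards fewer sialic acids, 291.095 Da each, relative to no dissociation. AIF isn't known to preserve proportions. The spacing alone proves nothing, because natural glycoforms share it.

5. If adducts still interfere, try replacing all the TFA with 0.05% difluoroacetic acid (DFA), keeping AIF on. With hCG this makes adducts mostly undetectable, whereas halving TFA or blending it equally with DFA leaves them. The subunits partly co-elute, though. Using 0.1% DFA restores their separation but loses some weaker forms.

6. In DFA, look for adducts at n × 96.002/z and reselect charge states, which rise by about one for hCG.

If adducts are negligible and signal is adequate, change nothing. Otherwise, run both preparations in the mode that helps most without shifting sialylation, moving to DFA only if you need it and can spare the resolution.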